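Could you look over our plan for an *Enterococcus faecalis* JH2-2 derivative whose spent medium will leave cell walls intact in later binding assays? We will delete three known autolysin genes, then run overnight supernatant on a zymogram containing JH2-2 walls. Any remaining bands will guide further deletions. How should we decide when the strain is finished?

A zymogram shows only the enzymes that clear its substrate under the conditions used. JH2-2 lacking three known autolysins gives a blank lane on parental walls while still releasing the hydrolase AtlE. That enzyme does give a band on autoclaved cells of the poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant, so your plan could stop too early.

Grow that mutant and its JH2-2 parent to an OD600 of about 0.3 and autoclave them. Strip half of each with 1 M HCl, wash, and cast equal amounts in four gels. Keep the unstripped gels: in suspension, stripping helps some enzymes but abolishes digestion by AtlE. Run 20 µL of supernatant, then renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.

Will this catch everything? No. It is established for AtlE, and whether the gain comes from lower cross-linking or from preparation and renaturation is unsettled.

Assign bands by deletion and complementation. Once all four gels are blank, test the medium against your binding-assay walls in suspension before accepting the strain.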